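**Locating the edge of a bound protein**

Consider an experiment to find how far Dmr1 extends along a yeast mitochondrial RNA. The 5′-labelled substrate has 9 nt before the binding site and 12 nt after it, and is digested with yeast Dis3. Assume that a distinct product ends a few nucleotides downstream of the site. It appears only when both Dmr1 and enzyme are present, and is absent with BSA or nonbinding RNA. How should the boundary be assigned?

Most people would size the product against a ladder and take its end as the edge of protection, and here they would be right. Tails are a concern when PNPase degrades a short site despite protein binding, an outcome on which laboratories disagree. This digest uses Dis3 and already produces a Dmr1-dependent stop. The tail supplies the stretch that the enzyme must remove to reveal that stop.

Count the product's length from the labelled 5′ end, and report that position as the downstream boundary of protection against Dis3.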